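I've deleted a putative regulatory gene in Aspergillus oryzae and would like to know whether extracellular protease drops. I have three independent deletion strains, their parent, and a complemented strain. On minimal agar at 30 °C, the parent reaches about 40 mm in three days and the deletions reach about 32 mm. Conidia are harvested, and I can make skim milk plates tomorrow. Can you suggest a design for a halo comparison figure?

The usual design is to incubate and photograph immediately, but A. oryzae can bury its halo under new growth. Your faster parent may lose more visible margin than the deletions, concealing a real defect. Photographing sooner is unreliable too, because enzyme has had little time to build up.

Plan a ten-day experiment, with three days at 30 °C and then seven at 4 °C. Chilling essentially halts expansion, while proteolysis carries on slowly and brings the halo into view.

Use replicate plates of one depth and recipe, omitting nitrate so that weak halos have a chance to appear. Seed each with about 1,000 conidia. At transfer, ink the colony boundaries, photograph them, and protect the plates from drying. During a pilot, verify that the boundaries hold, the parent develops a halo, and uninoculated milk stays opaque.

For the figure, give every strain identical timing and show the day-ten images alongside colony diameter C, outer clearing diameter H, and (H − C)/2.

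Treat the result as qualitative, since sensitivity to modest changes hasn't been established. Support your conclusion with supernatant activity at the relevant pH and temperature.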